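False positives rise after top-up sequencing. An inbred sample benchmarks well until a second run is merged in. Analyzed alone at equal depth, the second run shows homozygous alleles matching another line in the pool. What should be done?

Remove the second run from the merge and return to the first run's calls for now. This is most likely a sample swap or barcode misassignment. Modest contamination would give mixed alleles, whereas homozygous alleles from another line suggest that most or all of the reads belong to that line.

Confirm this by genotyping every barcode in the second run at a few thousand well-covered SNPs that distinguish the lines, then comparing them with the first run using bcftools gtcheck. If your sample appears under another barcode, check the sample sheet, barcode assignments and merge file list. Correct the labels, demultiplexing again if needed, and merge only the verified reads. If the same physical pool was reloaded, the error is almost certainly in those records or in file handling. If libraries were remade, check the plate map and DNA tubes too.

Should the expected alleles persist in a substantial share of reads, suspect a shared barcode or mixed library. In that case, or if your sample is absent, resequence the verified original library or make a fresh one. Stricter variant filters will not help, because the unwanted alleles are real.

Afterward, repeat the benchmark and check that heterozygosity has returned to baseline. Hold the other merged samples until they are verified, since swaps usually affect at least two, and keep separate read groups for each run.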